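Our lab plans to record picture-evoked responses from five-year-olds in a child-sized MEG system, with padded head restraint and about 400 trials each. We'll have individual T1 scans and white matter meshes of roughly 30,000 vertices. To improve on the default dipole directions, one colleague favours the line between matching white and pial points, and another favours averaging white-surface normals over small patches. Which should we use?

Averaging tidies an estimate while leaving its basis alone. Wherever the tidying is finer than the data can discriminate, the model looks cleaner and predicts no better, and any bias common to the averaged values stays in.

In your case, every averaged value comes from a single boundary that the columns may cross obliquely. In adults, averaged or full-resolution normals end up about 10° from the defaults and bring no gain, probably because MEG discriminates only from about 15°. Choosing them could leave you with effectively the model you began with.

I'd go with the white-to-pial lines, or link vectors. They differ by about 25° in adults, where a small body of evidence shows better fit. Children's anatomy and noise levels differ, so treat that as a lead to verify.

Inspect both surfaces, decimate them to the same vertex set, and measure the mean angle between links and normals. Next, simulate responses at the children's SNR with orientation errors of 7°, 14°, 21° and so on, until free energy sinks 3 below the true model's. If your measured angle is smaller, expect the choice to matter little. If it is larger, recompute the lead fields with link vectors and look for gains above 3 in the real recordings.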